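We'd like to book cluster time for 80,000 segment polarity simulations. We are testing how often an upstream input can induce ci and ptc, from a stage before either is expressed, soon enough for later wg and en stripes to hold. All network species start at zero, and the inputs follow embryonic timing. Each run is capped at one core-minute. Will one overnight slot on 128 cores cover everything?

A few slow runs often wreck a schedule, but your cap prevents that. The booking would grow if the empty starting state needed replacing. Omitting regulators that a tissue already contains creates a false transient, which can strand a multistable model in the wrong state. In maintenance screens, WG then activates en before CN can oppose it, and we would budget for a background calculation and a second run per set.

Your clock, though, starts before ci and ptc are expressed, and their induction is the thing being tested. If CN arrives late, that is a result you want to count. Supplying it beforehand would erase the question.

Keep the zero start, with one run per set. At most, 80,000 core-minutes on 128 cores comes to about ten and a half hours, so book a twelve-hour slot.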